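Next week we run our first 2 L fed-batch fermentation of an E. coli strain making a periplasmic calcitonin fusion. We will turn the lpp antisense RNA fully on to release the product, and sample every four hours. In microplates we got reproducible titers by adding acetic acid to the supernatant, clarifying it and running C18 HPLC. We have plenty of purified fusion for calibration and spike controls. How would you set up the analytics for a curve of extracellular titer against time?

Make Tricine SDS-PAGE your primary assay, and treat HPLC as unvalidated for this run. With Lpp strongly suppressed in a fermenter, acid extraction can miss nearly the entire product, probably because shed outer membrane vesicles enclose it. That explanation is unproven, but neither good microplate data nor a recovered spike excludes the loss. Spiked fusion never has to get out of a vesicle.

At each sampling, pellet the cells and save supernatant that has not been acidified, filtered or ultracentrifuged. Heat it with SDS sample buffer, then load a few dilutions on a 10–20% gel. Include graded amounts of purified fusion every time, plus a sample from before product induction to expose overlapping host bands.

Stain with Coomassie and quantify only intact fusion within the linear range. Plot micrograms per microliter of original supernatant, which equals g/L.

Inject portions from the start, middle and end of production too. Switch to C18 only if all match the gel within replicate error. Where a clear band has almost no corresponding peak, keep the gel value.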